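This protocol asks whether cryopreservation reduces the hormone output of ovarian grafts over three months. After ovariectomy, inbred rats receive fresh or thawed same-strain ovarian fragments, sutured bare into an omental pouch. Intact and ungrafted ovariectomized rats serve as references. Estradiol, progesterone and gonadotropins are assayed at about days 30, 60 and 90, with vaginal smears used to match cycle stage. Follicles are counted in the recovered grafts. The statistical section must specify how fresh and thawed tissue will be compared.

The primary outcome will be stage-matched estradiol, analyzed on the log scale by repeated-measures regression. Tissue treatment, visit and their interaction will be fixed effects, and the rat will be the experimental unit. We will report the thawed-to-fresh ratio at each visit with a 95% confidence interval.

A three-month omental study would need more if the cells were enclosed in coated calcium alginate. With that material, estradiol sometimes wanes in the second and third months despite living cells, unchanged progesterone and low gonadotropins, perhaps because the gel mineralizes. The finding is inconsistent across labs, and users of those capsules should check it with weekly estradiol assays to day 90.

These fragments are sutured bare, so there is no gel to mineralize or stiffen. The planned visits stand, and no crosslinker comparison is called for.

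Lower estradiol will be interpreted in the ordinary way, as reduced function of the grafted tissue. Fewer healthy follicles together with higher FSH would support follicle loss. Rats whose grafts never resume activity will remain in the analysis and be sampled on the scheduled days.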